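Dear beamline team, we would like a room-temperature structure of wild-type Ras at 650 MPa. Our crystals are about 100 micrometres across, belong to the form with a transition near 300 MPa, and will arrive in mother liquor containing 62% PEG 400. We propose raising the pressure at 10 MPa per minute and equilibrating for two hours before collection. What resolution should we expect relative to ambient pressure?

Thank you for the details. Your schedule carries the sample through a conformational change in minutes, and saves its rest for the end. Crystalline order depends on neighbours having the same shape, and a quick passage probably strands them in different ones before they can convert as a group.

With this Ras form, you should expect the pattern to deteriorate as you approach 300 MPa and vanish beyond it. There is no evidence that two hours at the target would bring it back, so you could leave without any resolution to quote, from crystals capable of giving good data.

Please send them a day early so that we can do the long equilibration first, well under the transition. We will park the cell near 200 MPa overnight, for 12–16 hours, verify the pressure in the morning and then raise it in stages to 650 MPa. The spots may fade somewhat at the holding pressure, but they can sharpen again above the transition. We can't promise a figure, but with that night included you can reasonably expect data good enough for a structure.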